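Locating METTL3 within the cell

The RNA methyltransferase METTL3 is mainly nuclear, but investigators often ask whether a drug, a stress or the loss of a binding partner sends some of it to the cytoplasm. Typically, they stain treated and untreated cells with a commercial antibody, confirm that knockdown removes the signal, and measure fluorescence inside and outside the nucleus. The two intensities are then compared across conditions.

The choice of antibody can decide the answer. Abcam ab195352 passes knockdown tests and recognizes both pools on western blots, yet in fixed cells it shows almost exclusively the nuclear one. Relocation can therefore resemble nuclear loss, or no response at all. A hidden epitope is a possible but unproven explanation.

For localization, use Proteintech 15073-1-AP, diluted to give the clearest contrast with depleted cells in both compartments. Establish its sensitivity in cells known to contain cytoplasmic METTL3. Blot parallel fractions with purity markers and, where feasible, compare the stain with tag staining in depleted cells expressing tagged METTL3. All should indicate the same direction of change. Only then divide nuclear by cytoplasmic mean intensity, subtracting background from each, and present the separate intensities as well.

A laboratory limited to ab195352 should measure distribution by fractionation and blotting. Whether another fixative or antigen retrieval would restore its cytoplasmic staining is unknown. Because the supporting observations come from one group, each new lot and cell type needs these checks.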